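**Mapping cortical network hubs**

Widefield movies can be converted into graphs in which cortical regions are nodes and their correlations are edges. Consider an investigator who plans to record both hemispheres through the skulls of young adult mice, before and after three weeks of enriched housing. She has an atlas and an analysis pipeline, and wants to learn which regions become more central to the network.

An obscured region loses edges, distorting the whole ranking. Conventional cyanoacrylate and methacrylate coatings invite this error by solidifying before imperfections can be corrected. The better choice is NOA61, an ultraviolet-cured optical adhesive. The surgeon spreads it beneath a coverslip, eliminates bubbles while it is liquid, shields the eyes and only then illuminates it.

Chemical clearing is unnecessary: EDTA yields no appreciable extra vascular detail, while urea/detergent windows usually degrade over weeks. Because laboratories report uneven success, readers should verify coverage and clarity weekly in their own preparations.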